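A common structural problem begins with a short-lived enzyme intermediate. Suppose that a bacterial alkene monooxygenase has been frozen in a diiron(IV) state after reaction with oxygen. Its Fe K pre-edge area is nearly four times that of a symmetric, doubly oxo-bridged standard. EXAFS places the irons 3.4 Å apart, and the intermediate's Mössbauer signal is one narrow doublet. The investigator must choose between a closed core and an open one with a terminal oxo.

The striking area is the least decisive of these observations. It establishes only that at least one iron lies far from centrosymmetry. Unequal bridge bonds can enhance 3d–4p mixing enough to make a closed core's calculated pre-edge about four times stronger, as strong as an open core's. How often real sites do this is unknown, and the ranges should be recomputed for each ligand set and spin state.

To decide, model symmetric closed, distorted closed, and open cores in the protein, with several terminal protonation and hydrogen-bonding arrangements. Test distance first. Closed cores lie near 2.8–3.0 Å, whereas 3.4 Å falls in the open range, which starts around 3.2 Å.

Next, simulate the Mössbauer spectrum from each model's pair of isomer shifts and the experimental quadrupole splitting, since computed splittings are less dependable. The distortion that brightens a closed core also makes its irons unlike, which conflicts with one narrow doublet.

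Finally, confirm that the surviving model reproduces the pre-edge shape, weighted energy, and area after calibration against known complexes. Here the long separation, similar irons, and intense pre-edge together support an open core.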